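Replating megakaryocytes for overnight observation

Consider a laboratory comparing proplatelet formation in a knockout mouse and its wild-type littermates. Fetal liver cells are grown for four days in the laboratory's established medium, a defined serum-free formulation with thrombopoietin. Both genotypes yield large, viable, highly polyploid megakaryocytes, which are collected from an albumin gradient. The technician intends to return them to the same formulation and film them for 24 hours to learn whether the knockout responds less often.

Reusing a growth medium becomes a problem when it carries serum into the assay. Proplatelet extension is largely confined to G1, and depriving mature cells of serum is thought to detain them in that phase. Cultures raised in serum are therefore washed and transferred to warm, serum-free DMEM immediately after enrichment. More cells then extend within a day, including marrow cells given none of the hirudin they ordinarily require. Experience varies between laboratories, so anyone adopting that transfer should first verify it with split cultures.

In the present case, the medium contains no serum, and the cells have matured well in it. There is nothing to withdraw, and the technician's plan is appropriate.

Both genotypes should be replated gently, at equal density, in the established formulation with the same thrombopoietin concentration. Fields are recorded hourly. For each independent preparation, the number of megakaryocytes bearing beaded proplatelets is divided by the total number of megakaryocytes and multiplied by 100. Cell numbers and viability are reported alongside, because unequal survival could resemble a genotype effect.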